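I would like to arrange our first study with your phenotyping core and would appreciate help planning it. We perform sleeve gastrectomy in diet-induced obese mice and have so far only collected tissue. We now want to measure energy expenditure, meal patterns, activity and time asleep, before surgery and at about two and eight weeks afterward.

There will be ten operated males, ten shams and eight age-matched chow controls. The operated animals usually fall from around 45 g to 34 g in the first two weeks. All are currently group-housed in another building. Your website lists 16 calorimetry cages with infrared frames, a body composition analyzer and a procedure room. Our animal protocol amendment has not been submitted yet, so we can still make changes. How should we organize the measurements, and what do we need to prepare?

I would run two staggered batches of 14, each with five sleeve, five sham and four chow mice, a week apart so that postoperative timing matches.

1. Include transfer, single housing, repeated calorimetry, body composition and the surgery location in your amendment. Add two or three spare surgical animals.
2. Send us colony health reports now, and plan to move the mice at least two weeks before baseline, ideally for the whole study.
3. House them singly from then on, because regrouped males fight.
4. Book a week per batch at each time point, allowing three days of acclimation and four of recording. Measure body composition each time, and balance surgical groups on baseline weight and fat mass.
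5. Give shams the same postoperative liquid diet and analgesia, returning to solid food well before recording. Send us some diet so we can check spillage.

Energy expenditure should be analyzed by ANCOVA with body or lean mass, since dividing by weight misleads when sizes differ this much. The two-week session will partly reflect recovery, so make eight weeks your primary endpoint. To separate surgery from weight loss, add weight-matched shams now, although rationing alters their meals and sleep.

For time asleep, include an EEG/EMG subset from each group in the amendment. Infrared frames estimate sleep from immobility, usually 40 seconds or longer, and can miss the extra sleep of obese mice, which could hide an effect of surgery. Diet changes may also shift sleep without a matching change in movement, so report the beam data as locomotor activity only. Consider telemetry if the implants are compatible with the body composition analyzer, and monitor weights, since tethers in sparsely bedded cages may limit weight gain.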